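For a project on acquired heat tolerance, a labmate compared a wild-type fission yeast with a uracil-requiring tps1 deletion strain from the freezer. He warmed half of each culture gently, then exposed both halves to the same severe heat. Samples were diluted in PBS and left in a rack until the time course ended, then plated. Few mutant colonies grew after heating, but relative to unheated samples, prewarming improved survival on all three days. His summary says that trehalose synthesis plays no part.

The summary goes beyond these plates, because they record survival of the heat and of the wait in buffer together. In Candida albicans, loss of Tps1 lets cells die in PBS within 20 minutes, apparently from hypoosmotic shock. That evidence is narrow and may not extend to fission yeast, but it warrants a check.

The unheated controls do not settle the matter. Writing d for the fraction that withstands dilution, he has measured true survival × d(heated) / d(unheated). If prewarming merely helps heat-injured cells endure the rack, it will seem to protect them from heat. The same bias would recur every day, so agreement among repeats is no reassurance.

I recommend the following sequence.

1. Obtain prototrophic strains with matching markers. A uracil requirement is particularly unwelcome because trehalose is built from UDP-glucose.
2. Test recovery before anything else is rerun. Dilute untreated, prewarmed, heated, and prewarmed then heated cells of each strain into PBS, fresh medium and 1 M sorbitol. Hold them for the longest time a tube spent in the rack, then plate. Divide each count by the medium count. PBS is acceptable only if recovery is unaffected across strains and treatments.
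3. Otherwise, switch both strains to sterile 1 M sorbitol, provided it performed well, including any washes. Starting at 10⁷ cells/ml, four serial transfers of 100 µl into 900 µl yield about 100 colonies from 100 µl. Plate each sample promptly, with less dilute tubes for heated cells.
4. Shorten the mutant's heat exposure until either a gain or a loss of survival would be countable. Use that exposure with and without prewarming.
5. Assay trehalose both before and after severe heat, since an early sample alone can miss accumulation during stress.

The mutant's protection may persist, disappear or reverse. No standard factor can repair the old counts, and if several changes together alter the answer, he should not credit sorbitol alone.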